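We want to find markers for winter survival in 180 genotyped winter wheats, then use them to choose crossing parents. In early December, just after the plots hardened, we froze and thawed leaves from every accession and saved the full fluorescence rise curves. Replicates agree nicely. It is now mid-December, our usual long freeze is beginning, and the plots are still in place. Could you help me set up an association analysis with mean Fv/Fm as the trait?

Plan a second collection in February before you map anything. Leaves taken just after hardening are weak predictors of survival, however well replicates agree. Your December data could yield real markers for a leaf trait and still lead you to the wrong parents.

1. **Resample after weeks of natural frost, before spring growth.** This change matters most. Choose about ten visibly uninjured leaves per accession, spread over the replicates.

2. **Freeze them in bags with ice for nucleation.** Keep them dark, ramp from 0 to −18 °C at 1.5 °C per hour, hold four hours, and warm to 2 °C at that rate.

3. **Measure after 30 minutes of dark adaptation at room temperature.** Use a saturating pulse and extract Fo, F300 (300 µs), FJ (2 ms) and Fm.

4. **Replace Fv/Fm with more consistent predictors.** Let φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Hardier accessions tend to score higher on these traits:
   - TRo/CS = φPo × Fo
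   - ETo/CS = TRo/CS × (1 − VJ)
   - RC/CSo = φPo × (VJ/Mo) × Fo
   - RC/CSm = φPo × (VJ/Mo) × Fm

5. **Screen each date separately.** Across accession means, all four should correlate negatively with DIo/CS = Fo − TRo/CS, at roughly −0.4 to −0.8. Positive or mixed signs point to inadequate acclimation and call for later sampling. You can try this on your December curves today.

6. **If that passes, look for field damage.** The four should correlate strongly and positively with ETo/RC = (Mo/VJ)(1 − VJ). An absent correlation is a caution, but does not alone disqualify the run.

7. **Map the late-winter traits.** Account for kinship and population structure, and do not average in the December values.

Support for this timing comes from one cold location, both screens were developed retrospectively, and badly injured foliage can defeat the assay. Test your proposed parents by whole-plant freezing and regrowth before crossing.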